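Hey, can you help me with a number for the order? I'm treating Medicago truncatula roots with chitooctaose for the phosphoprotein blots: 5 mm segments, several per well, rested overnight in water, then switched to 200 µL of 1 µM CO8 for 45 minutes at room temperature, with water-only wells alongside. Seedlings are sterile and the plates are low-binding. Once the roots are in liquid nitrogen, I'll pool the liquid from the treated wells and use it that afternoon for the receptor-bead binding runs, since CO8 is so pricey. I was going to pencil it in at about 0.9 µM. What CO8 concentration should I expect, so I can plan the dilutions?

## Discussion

Where would 0.9 µM come from? It treats the well as a bath that loses a little ligand to dilution and sticking. Does that fit? Each well holds only 200 pmol of CO8. Low-binding plates should keep losses to plastic small. Carried-over water might cost several percent. Receptors on a few root pieces should capture very little.

But does CO8 stay intact? Sterile seedlings rule out microbial digestion, but the plant makes its own chitinases. Medicago roots secrete enzymes that cut chitin oligomers, and CO8 is a good substrate with several cleavable bonds. Cutting and an overnight rest may induce more of them. Does changing the liquid remove them? It removes what has leaked out. Enzymes in the cell walls and at the cut ends remain, and secretion continues.

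Is there enough activity to matter? Clearing the well in 45 minutes takes only about 4 to 5 pmol per minute. That is very little for several root segments. And a single cut destroys a CO8 molecule. Does freezing the roots stop the loss? Not in the saved liquid, where released enzyme keeps working until the afternoon.

Would good phosphoprotein blots reassure me? No. Signaling starts within minutes, so it can fire before the ligand disappears. The shorter fragments could also bind your beads differently or compete, which would muddle the runs.

I expect far less than 0.9 µM intact CO8. My rough guess is below 0.1 µM by the afternoon, and possibly almost none. I am fairly confident of a major loss, but not of the exact figure. For the order, count the recovered liquid as zero and buy enough fresh CO8 for all the binding runs. The root treatment uses only about 0.33 µg per well, so even a hundred wells would offer just 33 µg to salvage.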